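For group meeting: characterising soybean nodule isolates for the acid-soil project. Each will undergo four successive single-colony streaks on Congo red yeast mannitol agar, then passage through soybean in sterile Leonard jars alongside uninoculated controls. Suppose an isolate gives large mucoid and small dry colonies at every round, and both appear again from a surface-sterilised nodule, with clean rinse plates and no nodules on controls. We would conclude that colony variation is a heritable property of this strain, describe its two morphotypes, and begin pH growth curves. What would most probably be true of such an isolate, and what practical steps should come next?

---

What does the conclusion rest on? It needs each picked colony to have come from one cell. Do four streaks guarantee that? Usually they come close, but rhizobia and their companions make sticky polysaccharide. Cells of a second organism can travel in that slime through every transfer. A slow, dry Bradyrhizobium can easily hide within a faster mucoid colony.

Would Congo red expose the partner? Not reliably, because some other bacteria also take up little dye. Does the plant purify the culture, then? Not necessarily. Nodules can house two rhizobial strains, or a nodulator with a passenger that cannot nodulate. Clean rinse plates speak only for the nodule surface. Bare control roots show that no stray nodulator entered the jars. Neither detects a partner that arrived in the inoculum and lived inside the nodule.

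Could one strain really switch? Yes, bradyrhizobia can show true colony dimorphism. But stable variants should mostly breed true, so getting both forms at every round would require frequent switching. A persistent mixture gives the same pattern, and nothing done so far separates these explanations. Does it matter? It does, since an acid growth curve could measure a tolerant passenger while we credit the symbiont.

I think the isolate is more probably two organisms, likely a small dry Bradyrhizobium and a mucoid companion. My confidence is moderate, and I would hold the morphotype description and pH curves for two steps. First, disperse each colony type by vortexing in dilute Tween, plate high dilutions, and incubate for up to two weeks to catch late colonies. Second, compare several recovered colonies of each type by 16S sequencing and a strain-level fingerprint such as BOX-PCR. If they differ, carry forward whichever purified organism nodulates soybean alone. If they match and still yield both forms, describe one dimorphic strain and start the curves.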